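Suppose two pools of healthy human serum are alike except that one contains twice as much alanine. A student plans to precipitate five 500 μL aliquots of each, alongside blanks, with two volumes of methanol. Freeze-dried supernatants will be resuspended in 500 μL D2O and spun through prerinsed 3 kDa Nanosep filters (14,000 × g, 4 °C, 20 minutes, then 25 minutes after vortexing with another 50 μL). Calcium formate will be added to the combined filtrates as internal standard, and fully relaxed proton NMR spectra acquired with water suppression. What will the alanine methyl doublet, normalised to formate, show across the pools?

In a fully relaxed spectrum, the alanine methyl area is proportional to the amount of alanine in the tube, so the question is whether the preparation recovers the same fraction from both pools. Formate goes in last and cannot correct for material left in the pellet or filter. However, alanine is small, very soluble, nonvolatile and barely protein-bound. At roughly 0.3–0.5 mM in ordinary serum, or twice that, it is far from any solubility limit, and it passes freely through a 3 kDa membrane. Losses should mostly reflect trapped liquid, which takes the same fraction from each pool. Removing most of the protein first also limits clogging, and the extra 50 μL helps recover what remains.

Serum's own formate will add to the reference peak, but it is only roughly tens of micromolar, small beside a typical millimolar addition. It is also the same in both pools, so it cancels from their comparison.

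A background signal under the doublet could compress the difference. To bring a twofold ratio down to 1.8, it would need to be a quarter of the lower pool's alanine area. Precipitation and filtration remove the broad protein and lipid signals that might do this, while lactate near 1.33 ppm is well resolved. Residual methanol, filter glycerol and the suppressed water signal all lie far away.

The student should see the doublet near 1.48 ppm, with a splitting of about 7 Hz, in both pools. With equal formate additions, its integral relative to the formate singlet near 8.45 ppm should be about twice as large in the high-alanine pool, and essentially absent from the blanks. Absolute concentrations may read somewhat low because of handling losses, but the 2:1 ratio should survive.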